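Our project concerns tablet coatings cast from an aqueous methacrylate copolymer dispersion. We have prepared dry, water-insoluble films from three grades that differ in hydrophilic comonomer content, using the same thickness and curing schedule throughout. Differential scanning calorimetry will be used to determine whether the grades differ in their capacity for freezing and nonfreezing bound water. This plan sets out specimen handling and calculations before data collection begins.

Measured bound water depends on how far water has penetrated a film by the time it is scanned. Dry film wetted in the pan and run promptly may yield as little as half its soaked value and lack a freezing bound peak, even after thermal cycling. We could then mistake differences in uptake speed for differences in capacity.

**Conditioning.** Our principal requirement is that every specimen be weighed dry and then spend seven days in excess deionized water at room temperature before pan loading.

**Adequacy.** The basis for this duration is limited to a few related acrylics and may not extend to pharmaceutical grades. We will therefore weigh parallel specimens daily. If a grade has not plateaued, its results will be labeled as seven-day values. Any accelerated treatment must first be shown to match a week's immersion.

**Acquisition.** Soaked specimens will be weighed into hermetic pans and scanned between −60 and 60 °C at 5 °C/min. A heating, a cooling and a second heating will homogenize them. Only the cooling that follows will be quantified, because heating combines both kinds of freezable water in one peak.

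**Calculation.** We will derive the following quantities and divide each by dry polymer mass.

1. Total water equals loaded specimen mass minus dry mass.
2. Free water equals the heat released near −20 °C divided by the crystallization enthalpy.
3. Freezing bound water is obtained likewise from the signal at about −40 to −50 °C, including both components if it divides.
4. Total bound water equals total water minus free water.
5. Nonfreezing water equals total bound water minus freezing bound water.

We will use 334 J/g and say so. Because this overestimates total bound water, we will also recalculate free water with 290 J/g.

**Interpretation.** Bound water should broadly follow gravimetric uptake across grades. An absent cold signal will trigger longer immersion before any zero is reported.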